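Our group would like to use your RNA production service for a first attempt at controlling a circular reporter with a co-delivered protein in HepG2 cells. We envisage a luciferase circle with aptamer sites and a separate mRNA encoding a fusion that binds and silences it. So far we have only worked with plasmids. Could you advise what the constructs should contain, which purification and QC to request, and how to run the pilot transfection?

We'd suggest a CVB3 IRES firefly circle with four to six MS2 hairpins after the stop codon, spaced away from the IRES, plus a hairpin-free version. Keep circles unmodified, since N1-methylpseudouridine impairs the IRES. Effectors should be Cap 1, polyadenylated, N1-methylpseudouridine mRNAs encoding MCP fusions, plus MCP alone. Start with CNOT7 and DCP1A, which can strongly repress circles when tethered despite the missing tail and cap, though your pilot must confirm this in HepG2. An endonuclease such as the SMG6 PIN domain is a reasonable third.

Request RNase R and HPLC purification for circles, junction sequencing, and integrity, dsRNA and endotoxin checks throughout.

Transfect well-dispersed HepG2 cells at 70% confluence in 96-well triplicates, using 25 ng circle, 5 ng hairpin-free Renilla circle, 0.3 µl MessengerMAX and 0, 5, 25 or 75 ng effector, equalised with filler mRNA. Read firefly over Renilla at 6, 24 and 48 hours, relative to MCP alone. If repression is weak, deliver the effector four hours earlier.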